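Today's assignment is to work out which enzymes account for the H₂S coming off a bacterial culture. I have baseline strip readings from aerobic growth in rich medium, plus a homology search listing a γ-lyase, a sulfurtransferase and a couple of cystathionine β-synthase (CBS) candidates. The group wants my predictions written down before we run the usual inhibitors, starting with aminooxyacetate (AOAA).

First I must sort the candidates by whether their annotated reactions make sulfide or use it. Bacterial CBS hits often turn out to be CysK or CysM, which spend sulfide making cysteine. AOAA attacks their pyridoxal phosphate too. If mine are these enzymes and another producer stays active, I predict more H₂S, even in rich medium, although the label "CBS inhibitor" suggests less.

I'll compare 50 μM AOAA with untreated cells, a cysK knockout and its complement, keeping control strips pale. I need those strains because the mechanism is only inferred, from a single species.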